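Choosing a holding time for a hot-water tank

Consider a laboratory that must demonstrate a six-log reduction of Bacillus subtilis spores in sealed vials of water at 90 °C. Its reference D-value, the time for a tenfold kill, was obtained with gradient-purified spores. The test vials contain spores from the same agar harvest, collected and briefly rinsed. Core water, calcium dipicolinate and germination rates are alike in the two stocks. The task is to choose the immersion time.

Wet-heat resistance falls as spores are purified, especially plate-grown spores, while all three of those properties can remain unchanged. Six times the reference D-value is therefore likely to leave too many survivors.

Determine a survival curve at 90 °C using the briefly rinsed stock, and read off the time at which one spore in a million remains viable. Allow extra for heating lag and batch variation, then test that stock in the coldest vial. Only a few strains have been examined and no general adjustment exists, so always measure at the purity actually used.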